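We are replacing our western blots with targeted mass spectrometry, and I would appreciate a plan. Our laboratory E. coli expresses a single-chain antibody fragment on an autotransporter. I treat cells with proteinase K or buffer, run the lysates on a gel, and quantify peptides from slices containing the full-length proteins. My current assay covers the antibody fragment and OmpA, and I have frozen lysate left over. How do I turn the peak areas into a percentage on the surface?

Your peak areas fall whenever proteinase K cuts a protein, wherever that protein was located. A hard-to-export antibody fragment can destabilize the envelope, so some cutting may happen in the periplasm. OmpA can largely survive damage that costs a soluble periplasmic protein nearly half its signal. You could therefore measure a very precise 50% loss from cells that display almost nothing.

1. Add SurA peptides to the assay and collect the corresponding gel slice. This is the essential change. Measure SurA in the same lysates as the fusion and OmpA, because empty-vector cells lack the stress you need to detect.
2. For new replicates, divide each induced culture into mock and digested portions. Begin with 100 µg/ml proteinase K for 30 minutes at 37 °C, and stop with PMSF before lysis.
3. Calculate digested over mock peak area for the fusion (F) and SurA (S).
4. If F and S are indistinguishable across replicates, state that exposure was not demonstrated. Partial losses controlled only with OmpA remain undetermined.
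5. If F lies clearly below S, estimate the exposed share as 1 − F/S. This correction is unvalidated and assumes that internal fusion is lost as readily as SurA. When S is low, keep the conclusion qualitative and try weaker induction or 60 minutes of digestion on ice.
6. Confirm by immunofluorescence without permeabilization, including displayed and periplasmic controls. A negative stain alone could mean a hidden epitope.
7. Look for elongated cells by phase contrast, since growth curves can miss stress.

The evidence for this problem comes from blots of only a few constructs, so measure S for each of yours. Also remember that protease-resistant cargo can make display look too low, and that released cargo must be sought in the medium.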